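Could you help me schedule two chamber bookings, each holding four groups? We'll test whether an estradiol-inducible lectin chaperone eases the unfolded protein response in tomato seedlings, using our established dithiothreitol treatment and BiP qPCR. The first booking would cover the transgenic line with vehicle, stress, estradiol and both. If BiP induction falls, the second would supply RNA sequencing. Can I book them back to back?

Your second booking depends on a comparison in which the protein and the chemical that summons it come and go together. Inputs can produce an effect without the product they were added to make. Acid and base pumped into a shallow well to switch a surfactant, for example, create vortices even when no surfactant can form, possibly through buoyancy.

Estradiol is your input. If it lowers BiP, you could spend the sequencing budget pursuing a rescue that the chaperone never caused. In Arabidopsis accumulating the stress metabolite MEcPP, it can suppress such markers in plants with no estradiol-inducible construct. I can only suspect the same of tomato under another stress.

Use the first booking to find out. Postpone the unstressed groups, and stress both parental and transgenic seedlings, each with estradiol or vehicle applied after germination. Then leave enough time between bookings to finish the qPCR and test the genotype × estradiol interaction. Commit to sequencing if the transgenic line's response clearly differs from its parent's.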